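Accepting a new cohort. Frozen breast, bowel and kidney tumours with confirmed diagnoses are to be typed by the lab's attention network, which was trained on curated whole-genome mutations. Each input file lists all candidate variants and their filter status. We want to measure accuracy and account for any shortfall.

These files retain failed calls, which the curated training set lacked.

1. Score the unchanged network with and without them, to size the gap.
2. Find the substitution and context most overrepresented against training, because assuming diffuse noise can conceal one dominant artefact.
3. Drop only that class's failed calls and rescore. This can close about four-fifths of the gap, a figure established for one network and pipeline.
4. If most closes, always exclude those calls. Otherwise test other classes.
5. Predict with every filter applied, since one removal leaves accuracy unrecovered.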